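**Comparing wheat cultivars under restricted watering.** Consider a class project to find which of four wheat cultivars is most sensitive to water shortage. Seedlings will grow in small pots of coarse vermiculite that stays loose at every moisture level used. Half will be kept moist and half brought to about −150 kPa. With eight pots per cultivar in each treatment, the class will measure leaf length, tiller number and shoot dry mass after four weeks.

Withholding water sometimes imposes a mechanical stress as well. Potted loamy sand can roughly triple in penetration resistance on moderate drying, and resistance of that size stunts wheat even when water and nitrate are ample. Here the medium is vermiculite that remains loose, so that difficulty does not arise. The standard comparison is appropriate, and no hardening control is required.

Begin by filling each pot with the same mass of vermiculite. Transplant seedlings of similar size, and arrange the pots in randomised blocks so that differences in light and temperature do not favour one cultivar. Let all the plants establish under moist conditions.

Next, use a moisture release curve for the vermiculite to convert the target matric potential into a pot weight. Weigh the pots daily. Larger plants generally use water sooner, so return enough to the faster pots to keep all four cultivars on the same drying course. Once they reach the target, hold them there.

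Keep feeding separate from watering. Give every pot the same amount of nutrients in a volume small enough for the dry treatment, and make up the remainder with plain water. Otherwise, the moist plants would receive extra nitrate along with their extra water.

At harvest, measure the same numbered leaf on every plant, count the tillers, and dry the shoots to constant mass. For each cultivar and trait, divide the mean under restricted watering by the mean of the moist controls. This allows for cultivars that are naturally small. Test the interaction between cultivar and treatment, taking the pot as the replicate and using a logarithmic scale for length and mass so that proportional losses are compared.

Finally, present the ratios with their confidence intervals and the matric potential reached. Where the differences are clear, report the cultivar with the lowest ratio as the most sensitive to water shortage for that trait.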